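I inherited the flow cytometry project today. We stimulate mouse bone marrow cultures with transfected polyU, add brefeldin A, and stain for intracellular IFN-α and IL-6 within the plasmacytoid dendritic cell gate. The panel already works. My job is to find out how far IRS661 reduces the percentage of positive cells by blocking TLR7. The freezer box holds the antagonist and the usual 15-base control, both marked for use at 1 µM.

I can't assume that control is silent. It can trigger both cytokines unaided and add to polyU-driven IL-6, flattering the antagonist even when stimulated IFN-α looks untouched. The evidence is narrow, so I'll check by staining.

I'll switch to a fully phosphorothioated 20-mer scramble of IRS661 without the inhibitory motif, also at 1 µM. Vehicle, scramble and antagonist each need tubes with medium, transfection reagent and complexed polyU, all stained for both cytokines. I'll keep the scramble only if it gives background staining without agonist and neither raises nor lowers the vehicle response with agonist.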